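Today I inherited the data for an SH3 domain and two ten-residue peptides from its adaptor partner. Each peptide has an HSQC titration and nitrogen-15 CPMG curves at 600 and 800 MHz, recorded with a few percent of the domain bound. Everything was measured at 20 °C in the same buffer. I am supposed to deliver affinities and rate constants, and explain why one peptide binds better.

All my answers depend on the bound population, so where should it come from? The routine fit floats it while making free and bound R2 equal. That seems harmless for such light peptides, but mass says nothing about exchange between bound conformations. Any such exchange could raise the bound R2, and the fit would respond by lowering pB. I could get the right |Δω| and a Kd ten times too large. That has been shown for just one domain, so I need to check mine.

I'll start by listing interface peaks that fail to recover near saturation, allowing for leftover free-bound broadening. Next I'll get each Kd from fast-exchanging titration peaks and impose pB = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd and P and L are my site and peptide totals.

My Bloch-McConnell fits will float both R2 values per residue and field, one |Δω| per residue, and one kex per peptide. High bound R2 values should fall on my listed residues. Then koff = (1 − pB)kex and kon = koff/Kd. I'll vary Kd and concentrations within their errors, report the routine koff too, and trust only peptide differences that survive both treatments.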